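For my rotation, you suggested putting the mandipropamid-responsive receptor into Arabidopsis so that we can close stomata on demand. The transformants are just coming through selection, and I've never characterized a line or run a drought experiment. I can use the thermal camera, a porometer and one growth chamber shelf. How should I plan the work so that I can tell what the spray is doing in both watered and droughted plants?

Establish good lines first, then compare mandipropamid with mock spray in watered plants before adding drought.

- Keep 10 to 15 independent T1 plants. Choose T2 families segregating 3:1 for resistance, confirm expression, and take two or three to homozygous T3. That takes four to five months, so use genotyped T2 plants for your rotation.
- Pilot on watered plants about four weeks old. Try 1, 5 and 25 µM mandipropamid in 0.02% Silwet L-77, with matched solvent and surfactant as mock, and 50 µM ABA as a positive control.
- Image before spraying and at 2, 6, 24 and 48 hours, once leaves are dry. Closure should warm leaves by roughly a degree. Confirm with the porometer at a consistent time of day.
- For the main experiment, cross genotype (wild type or transgenic), spray and watering, with about eight plants per group, randomized and sprayed away from the shelf.
- Fill pots with equal soil weights, cover the soil and weigh daily. Spray early in drying, before stomata close on their own, then score wilting and recovery after rewatering.

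Success means the spray lowers conductance relative to mock only in transgenics. Also compare mock-sprayed transgenics with mock-sprayed wild type under drought, when ABA rises. The receptor can respond weakly to ABA in mammalian cells, though this may not matter in plants. Compare droughted plants at equal soil moisture as well as on the same day, because plants that save water stay wetter. Practice porometry on spare wild type now, since small leaves are awkward.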